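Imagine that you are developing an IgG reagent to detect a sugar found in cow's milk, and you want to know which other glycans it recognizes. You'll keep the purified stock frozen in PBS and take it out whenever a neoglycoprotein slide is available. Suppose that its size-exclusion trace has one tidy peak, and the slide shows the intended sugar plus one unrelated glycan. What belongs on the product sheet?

An array records what handling has done to an antibody as well as what it naturally binds. Freezing IgG in plain PBS can add convincing false signals that grow with every cycle, even with that tidy peak. So take fresh antibody, keep some unfrozen, and add 0.2 M trehalose or 1% bovine serum albumin before freezing single-use aliquots. Both reduce the artifacts. Array unfrozen, plain-frozen and protected portions together, matching your usual thaw count and watching vulnerable spots such as dinitrophenylated albumin. If your extra glycan appears only after freezing, leave it off the sheet.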